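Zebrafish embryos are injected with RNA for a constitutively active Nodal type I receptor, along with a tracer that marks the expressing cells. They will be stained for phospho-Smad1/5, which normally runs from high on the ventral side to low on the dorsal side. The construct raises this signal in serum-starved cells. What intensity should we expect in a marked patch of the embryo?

The antibody counts phosphorylated Smad regardless of which receptor made it. Write the signal as S = fE + D, where E is normal BMP output, f is the fraction remaining, and D is the construct's direct output. Occupying shared type II receptors can push f below one. The change is therefore D − (1 − f)E. Starved cells have E near zero and reveal only gain, but ventral patches will dim whenever loss exceeds D. Predict each term separately, then co-inject type II receptor RNA, including a partner-only control. Recovery supports sequestration without proving it.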